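Brain endothelium derived from human iPSCs (EECM-BMEC-like cells), grown serum-free on static nanomembrane chips, is injured by combined TNF-α, IL-1β and IFN-γ at only tens of pg/ml each. Borrow a higher dose from another endothelial model, and you risk measuring cell loss when you meant to measure activation.

After 16 to 20 hours of apical exposure, expect the following in monocultures, with doses given per cytokine:

- At 10 pg/ml, ICAM-1 rises modestly and neutrophils cross readily, but some barriers already leak.
- At 25 pg/ml, ICAM-1 roughly doubles, permeability roughly triples and most barriers are disrupted.
- At 50 and 100 pg/ml, cells are noticeably lost, though the evidence is only qualitative.

Why so little causes injury is unknown. The pattern holds for one stem cell line, and isn't established for other lines, serum-containing medium or flow, so titrate in those settings too.

1. Pilot 0, 1, 10, 25, 50 and 100 pg/ml each, plus your planned dose, using your own medium and exposure time. Keep the stimulated side fixed, because basal dosing gives less neutrophil transmigration than apical dosing in monocultures.
2. Inspect the live layer for gaps by phase contrast before any assay. Report chips too damaged to assay, since omitting them understates injury.
3. Measure lucifer yellow permeability, because some leaky layers look intact. A one-hour incubation works. Correct for the membrane with 1/Pe = 1/Ps − 1/Pm, where Pe is the permeability of the endothelium, Ps that of the whole system and Pm that of coated, cell-free chips. On dual-scale membranes with 3-μm pores, fluid passes too freely for this blank, so report Ps.
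4. Compare with unstimulated chips. A Pe up to 0.6 × 10⁻³ cm/min is a workable definition of tight, provided your controls meet it.
5. Confirm activation with ICAM-1, normalized to controls from the same experiment.

Do not count on pericytes to permit higher doses, since cocultures develop about as much leak as monocultures. Expect about two-thirds fewer neutrophils to cross cocultures after apical 10 pg/ml, and do not mistake this for underdosing.

On these chips, start at 10 pg/ml each for activation or neutrophil trafficking. In monocultures, it causes less leak than 25 pg/ml, at the cost of a weaker ICAM-1 signal, and gives about three times the transmigration of 1 pg/ml. Start at 25 pg/ml to study barrier breakdown. If your chosen dose causes cell loss or unwanted leak, lower it. If the layer stays tight, go higher only when the response you need is missing.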